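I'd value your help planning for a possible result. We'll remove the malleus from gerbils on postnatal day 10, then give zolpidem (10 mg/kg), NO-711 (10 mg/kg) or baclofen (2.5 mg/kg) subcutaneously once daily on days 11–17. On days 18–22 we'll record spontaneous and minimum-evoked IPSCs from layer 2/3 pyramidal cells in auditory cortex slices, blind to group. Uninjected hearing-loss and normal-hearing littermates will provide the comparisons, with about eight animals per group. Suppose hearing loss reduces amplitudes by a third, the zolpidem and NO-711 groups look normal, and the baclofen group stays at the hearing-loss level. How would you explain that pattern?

If this pattern misled me despite good controls, where would the error have entered? I would first suspect drug lingering in the slices and imitating rescue. But zolpidem and NO-711 are short-acting, and roughly a day or more passes before slicing and perfusion. Residual drug would also tend to prolong IPSCs, whereas restoration requires a 50% amplitude increase. That seems unlikely.

Could injection stress be responsible, since the comparison animals are uninjected? The baclofen animals receive the same handling without recovering, which argues against it. Their negative result is narrower, though, because one daily dose might not engage GABA-B receptors sufficiently.

I would explain the pattern as activity-dependent maturation of inhibition. Hearing loss reduces the drive that normally strengthens cortical inhibitory synapses. Zolpidem enhances signalling at α1-containing GABA-A receptors, while NO-711 blocks GAT-1 and prolongs GABA availability, so both plausibly replace the missing GABA-A activation and preserve synaptic strength beyond dosing. Baclofen activates GABA-B receptors and can reduce GABA release, so it would not supply that signal. Normal spontaneous and minimum-evoked amplitudes support preserved individual connections, although systemic dosing cannot establish that the drugs acted directly in cortex.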